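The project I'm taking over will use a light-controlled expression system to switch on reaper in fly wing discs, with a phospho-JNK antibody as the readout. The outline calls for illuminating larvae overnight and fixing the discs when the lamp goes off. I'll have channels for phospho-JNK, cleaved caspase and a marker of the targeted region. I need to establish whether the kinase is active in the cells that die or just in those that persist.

First I'll add a short illumination followed by recovery in the dark, and run it beside the overnight exposure. With only one endpoint, I couldn't tell cells that never activate JNK from cells that look negative on that schedule.

My reason comes from temperature-controlled hid in wing discs. There, puc-lacZ shows little immediately after a 6 h pulse, but marks both dying and surviving cells 6 h later. A 16 h pulse with equal recovery marks mainly survivors.

I'm changing the trigger and the readout, and the effect isn't established for either reaper or phospho-JNK. It's tempting to think the antibody makes me safe, since dying cells might simply lose the lacZ product. But that's only one possibility. Cells dying after a long pulse might really have little JNK activity.

I'll therefore sample both exposures with and without recovery, alongside equally illuminated larvae lacking the reaper transgene, and score caspase-positive and caspase-negative cells separately. Should the labeled populations change, I'll do a time course and tie each pattern to its schedule. Should they hold steady, I'll keep the overnight design and claim only the times I examined.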